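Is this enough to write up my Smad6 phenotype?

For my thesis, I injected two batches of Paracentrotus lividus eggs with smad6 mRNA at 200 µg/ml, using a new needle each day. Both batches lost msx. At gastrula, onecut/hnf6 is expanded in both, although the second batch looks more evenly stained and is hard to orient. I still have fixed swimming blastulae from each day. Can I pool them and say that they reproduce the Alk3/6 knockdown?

Stain those blastulae for chordin, keeping the batches separate and including uninjected controls. Chordin is a direct Nodal target, so it will show whether Smad6 affected Nodal responses along with BMP. Your msx result leaves that open, because dorsal identity requires both pathways.

You injected within an uncertain interval. Up to around 180 µg/ml, Smad6 spares chordin and onecut/hnf6 spreads only dorsally. From around 220 µg/ml upward, chordin is suppressed and onecut/hnf6 takes over the ventral ectoderm too. These approximate limits are only about 20 percent apart, so a needle delivering slightly more could change the outcome. Your second batch may be hard to orient because it has no ventral territory left.

A batch that retains chordin and has a ventral region free of onecut/hnf6 can be described as resembling Alk3/6 morphants. One that lacks chordin should be compared with Nodal morphants or SB431542-treated embryos and reported separately.

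For future injections, try a series from 100 to 300 µg/ml, stain all three markers, and adopt a dose that reliably removes msx without losing chordin.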